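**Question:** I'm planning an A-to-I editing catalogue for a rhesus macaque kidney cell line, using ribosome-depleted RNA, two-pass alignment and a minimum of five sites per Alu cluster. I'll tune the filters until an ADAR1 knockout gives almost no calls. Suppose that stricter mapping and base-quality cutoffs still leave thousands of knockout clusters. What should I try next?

**Best answer:** Your target of zero assumes that taking away one contributor takes away the whole effect. Wherever something else can support the same measurement, the signal persists and invites the wrong explanation. People studying DNA recognition meet this when they delete a methyl group that matters to a protein and binding hardly weakens, probably because a rearranged complex makes up the loss.

Your cells still have the gene for ADAR2, and your libraries contain the unspliced RNA that it edits. If it produces those clusters, each tighter filter costs you true sites, and the least sensitive settings will look best.

Stop treating the ADAR1 knockout as a blank. In human cells, ADAR2 alone can support close to half of clustered Alu editing. Results vary between labs, so for macaque this is only a lead. Return to your original filters and count C-to-T and G-to-A clusters as noise controls. A large excess of editing-type clusters, mostly intronic, would suggest real activity. Settle it with an ADAR1/ADAR2 double knockout, where that excess should disappear. Tune against that line, accepting clusters that fall at least 85%, and let the single knockout report only ADAR1 dependence.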